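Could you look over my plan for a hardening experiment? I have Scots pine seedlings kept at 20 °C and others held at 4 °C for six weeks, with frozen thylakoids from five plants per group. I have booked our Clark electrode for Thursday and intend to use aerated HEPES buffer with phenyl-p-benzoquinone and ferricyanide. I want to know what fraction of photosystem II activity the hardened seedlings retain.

The essential change is to take every assay to zero oxygen, both before and just after loading. Pine thylakoids take up oxygen in the light despite those acceptors, and hardening strengthens the uptake. Aerated buffer would make both groups look too weak, especially the cold one, and a dark baseline would not reveal the error.

On Thursday, calibrate at 10–12 °C. Load 0.5 mL of buffer with 250 µM phenyl-p-benzoquinone and 500 µM ferricyanide, close the chamber and sparge with nitrogen to zero. With the lamp off, inject thylakoids containing 50 µg of chlorophyll. Continue sparging for the ten seconds or so needed to clear the oxygen this introduces. Shut off the gas, seal with no trapped bubbles and immediately give one minute of light.

Handle all ten preparations identically. Compare their early, drift-corrected slopes per unit chlorophyll and their 60-second yields. Both are net measures, because newly made oxygen can restart uptake. Support for purging comes from limited work on Scots pine, so assay an aerated aliquot of each preparation to see how much it matters in yours.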